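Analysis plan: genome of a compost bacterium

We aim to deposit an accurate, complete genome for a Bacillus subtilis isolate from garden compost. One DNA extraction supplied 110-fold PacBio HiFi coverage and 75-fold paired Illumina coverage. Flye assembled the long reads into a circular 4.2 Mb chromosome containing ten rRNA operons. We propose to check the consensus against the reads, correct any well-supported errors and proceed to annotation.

**Rationale.** An extra long-read polishing stage matters for assemblies built from R9.4.1 nanopore and Illumina data. Those drafts can retain errors that short reads fail to fix, probably because they fall in repeats. There, medaka followed by NextPolish gives a better final sequence despite medaka's own errors.

Our long reads are HiFi. They are highly accurate and span the rRNA operons, so each copy already has a consensus built from accurate, correctly placed reads. Medaka models nanopore errors and has no role here. The proposed workflow stands.

**Procedure.**

1. We will map both read sets to the chromosome and confirm continuous coverage, including across the circular junction.
2. We will list sites where either read set disagrees with the consensus and inspect them, paying attention to homopolymers.
3. We will edit a base only when confidently mapped reads clearly support the change. Within repeats, we will rely on HiFi reads anchored in unique flanking sequence.
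4. We will annotate and deposit the checked chromosome, recording any unresolved positions.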